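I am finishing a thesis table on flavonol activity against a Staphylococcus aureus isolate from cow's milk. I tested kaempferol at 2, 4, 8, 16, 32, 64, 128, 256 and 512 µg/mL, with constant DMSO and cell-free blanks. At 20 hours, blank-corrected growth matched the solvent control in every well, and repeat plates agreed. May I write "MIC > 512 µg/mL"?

**Best answer:** Yes, you may. That notation misleads when it rests on one or two high concentrations, because some flavonols inhibit within a narrow band and allow growth again at two to four times the MIC. You covered the low and high concentrations in twofold steps and found growth throughout, so you have already looked where such a band would be. Report "MIC > 512 µg/mL" with the range and incubation time. Kaempferol's performance differs between labs and strains, so check any further isolate with the same series.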